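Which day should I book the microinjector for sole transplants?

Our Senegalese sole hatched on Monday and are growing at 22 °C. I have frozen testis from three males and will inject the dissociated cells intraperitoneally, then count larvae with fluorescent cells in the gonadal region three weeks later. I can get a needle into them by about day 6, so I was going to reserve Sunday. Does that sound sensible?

Book the following Thursday, which is day 10. You want larvae that are just beginning metamorphosis, at about 5.2 mm. Younger fish seem attractive because their immunity is immature, but injecting them can cost you more than half your positives. Expect incorporation in roughly a quarter of recipients at the onset of metamorphosis, and in about a tenth or fewer well before or after it.

Check the tank daily, accept early eye migration, and avoid fully settled fish. The exact best day rests on limited evidence, so try neighbouring days too if you have spare cells.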